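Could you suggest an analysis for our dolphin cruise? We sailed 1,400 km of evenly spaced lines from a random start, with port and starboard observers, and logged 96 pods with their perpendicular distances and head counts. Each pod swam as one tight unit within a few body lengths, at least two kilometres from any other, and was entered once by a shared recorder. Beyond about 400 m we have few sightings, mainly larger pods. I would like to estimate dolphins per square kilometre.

Fit a detection function with pod size as a covariate, so that small pods receive the larger correction they need.

That approach can overcorrect when observers divide loose aggregations near the track and merge them at long range. Records then thin out while total animals per distance band hold steady, which calls for a strip transect. Your pods are compact, kilometres apart and entered once, so there is nothing to regroup. You can read the decline as missed pods.

1. Inspect the distance histogram and trim its sparse tail at a distance w.
2. Try half-normal and hazard-rate curves with log pod size. Choose by AIC and check the fit.
3. Divide each retained pod's head count by its fitted average detection probability within w.
4. Add these values and divide by 2wL, with w in kilometres and L = 1,400 km.
5. Bootstrap the lines, refitting each time, for an interval.

Dolphins that stay submerged on the track remain uncounted, so absolute density needs a separate estimate of detection there.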